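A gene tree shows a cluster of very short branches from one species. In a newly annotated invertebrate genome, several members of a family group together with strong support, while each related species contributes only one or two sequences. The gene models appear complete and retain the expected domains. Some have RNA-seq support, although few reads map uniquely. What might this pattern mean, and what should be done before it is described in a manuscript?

This looks like a recent lineage-specific expansion, but uncollapsed haplotypes give the same pattern and need excluding first. Isoforms counted as genes are another possibility, and gene conversion can make old duplicates look young. A large integrated DNA virus can also add a host-like gene with each insertion, though how often is unknown. Strong support, introns and intact domains do not distinguish these.

Check coordinates first, keeping one model per locus. Tandem copies on a long contig favour real duplication, whereas copies on short contigs with nearly identical flanks may be haplotigs, especially if BUSCO duplication is high. Shared flanks can also mark a larger repeat, so follow them to their ends, possibly hundreds of kilobases away. Search that unit for viral polymerase and capsid genes, and compare its copy number with the cluster's.

Next, compare genomic read depth with single-copy genes, retaining multimapping reads at one placement each. Normal depth supports real copies (host or viral), half depth suggests alleles, and excess depth suggests collapsed copies. Confirm the arrangement with long reads anchored in unique flanks, or estimate total copy number by ddPCR. Also search the relatives' assemblies with miniprot or tblastn, since their annotations may have missed copies, then rebuild the tree.

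Few unique RNA-seq reads are expected for such similar sequences, so report expression for the group unless diagnostic sites separate the copies. Screen for gene conversion before dating duplications or testing selection.

Report copies inside a viral element separately. If the checks hold for the rest, describe a lineage-specific expansion and give the number of supported loci, without inferring adaptation from counts alone. Otherwise, remove any artefacts and call unresolved copies putative paralogues.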